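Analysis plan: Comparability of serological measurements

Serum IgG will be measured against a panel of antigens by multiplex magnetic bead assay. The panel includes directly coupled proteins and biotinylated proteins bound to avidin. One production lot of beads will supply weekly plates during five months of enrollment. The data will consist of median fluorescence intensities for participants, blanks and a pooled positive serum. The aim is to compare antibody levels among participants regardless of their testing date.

The lot must last five months with protein attached, whereas refrigerated beads have a working limit of about one. Unstable antigens, biotinylated ones especially, may strengthen or weaken in signal, which no shared plate adjustment corrects. We will therefore freeze single-use aliquots at −80°C in standard storage buffer directly after preparation and thaw each once. At 24 hours, frozen and refrigerated beads should give overlapping titrations, and failing antigens will be coupled fresh in smaller lots. Because prolonged frozen storage is sparsely documented, freshly thawed positive serum will be charted per antigen on every plate.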